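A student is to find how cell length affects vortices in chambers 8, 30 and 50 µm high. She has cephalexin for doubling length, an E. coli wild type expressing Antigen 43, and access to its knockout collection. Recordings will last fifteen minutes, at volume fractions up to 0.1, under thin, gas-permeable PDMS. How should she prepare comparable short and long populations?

Oxygen starvation is the usual fear in dense samples, but these shallow chambers are supplied through a permeable roof. The harder matter is that she can set length only indirectly, through a treatment. Everything else that the treatment does travels with length into the results, including effects that appear only when cells are pressed together.

Cephalexin has one such effect, so far unexplained: it can markedly increase autoaggregation mediated by Antigen 43. Her long cells could swim perfectly when diluted and still form clusters in the chambers. Clusters might exaggerate coordination, although their net effect is uncertain. She could then miss the pattern known from one dispersed strain, in which long cells move less collectively at 30–50 µm and no differently at 8 µm.

She should begin with treated and untreated wild type, held at 0.1 for fifteen minutes, and score clumping, with the flu knockout alongside. If clumps appear only when flu is present, both populations should be made from Δflu. Two validations follow: untreated Δflu must resemble the parent in collective motion and chemotaxis, and elongated Δflu must swim normally and remain dispersed. She can then compare lengths at equal volume fraction in each chamber.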